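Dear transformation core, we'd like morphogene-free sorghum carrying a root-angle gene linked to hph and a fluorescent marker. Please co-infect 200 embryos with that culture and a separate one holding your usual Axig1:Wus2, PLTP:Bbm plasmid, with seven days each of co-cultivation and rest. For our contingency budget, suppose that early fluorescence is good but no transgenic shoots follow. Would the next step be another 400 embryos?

Your order uses a part designed to serve its own cell as a supplier for other cells. If such a supplier makes too little, repeating the attempt just repeats the shortage.

Fluorescence would show only that DNA arrived. Cells with the root-angle gene alone still need WUS from their neighbours, and the weak Axig1 promoter probably can't provide enough, although that explanation isn't proven. Another 400 embryos could be lost too, and your gene wrongly blamed.

The next step would be a different plasmid, and we suggest making the change now. In two-culture work, Wus2 needs a strong promoter, so order the version with PLTP driving both Wus2 and Bbm. We would adjust each culture to OD550 0.7, mix nine parts trait to one part morphogene, and run each alone as a control. Add embryos only after that batch gives you a rate.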